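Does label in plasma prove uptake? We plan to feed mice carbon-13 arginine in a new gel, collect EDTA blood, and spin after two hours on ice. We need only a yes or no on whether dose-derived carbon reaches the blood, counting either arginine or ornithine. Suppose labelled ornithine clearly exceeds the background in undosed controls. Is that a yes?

Best answer: You are storing a mixture that can still react, which tends to replace original forms with later ones. The fusion protein of respiratory syncytial virus does this by refolding during refrigeration, although the protein remains detectable. Mouse blood iced for two hours can show arginine below 20 µM and ornithine above 150 µM, probably through arginase, so measuring their concentrations requires immediate spinning and quick-frozen plasma.

That conversion could mislead you only if the label's chemical form mattered. You count either form, and no reaction in the tube can create excess carbon-13. Whether the ornithine arose before or after the draw, its label was already in the blood. Go ahead, and report a yes.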